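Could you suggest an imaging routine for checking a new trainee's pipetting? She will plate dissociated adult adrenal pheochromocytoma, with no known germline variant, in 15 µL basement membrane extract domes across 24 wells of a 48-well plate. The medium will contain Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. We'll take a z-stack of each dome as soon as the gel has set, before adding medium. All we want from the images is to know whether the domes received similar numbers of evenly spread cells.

Your images will be taken as soon as the gel sets, when the cells are still where she pipetted them. First platings of this tumour do produce organoids outside the dome, which makes dome-only counts fall short, but that begins at around two weeks or later. It has no bearing on a seeding check, so imaging just the domes is right.

1. Have her keep the cell and matrix suspension cold, mix it gently between wells, and note the order in which she dispenses it. Let the domes set at 37 °C for your usual time.

2. Centre on each dome and take a low-magnification overview. Record any bubbles, flattening or contact with the well wall.

3. Take a z-stack from the base of the dome to its top, at a magnification that resolves single cells. Keep the illumination, exposure and step spacing the same across wells. Work promptly, and add warm medium as soon as you finish so that the gels don't dry.

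4. Count cells in each dome, or in equal sample volumes at matching positions. Count a cell only once if it appears in neighbouring slices, and tally clumps separately.

5. Calculate the mean count and the coefficient of variation, which is 100 times the standard deviation divided by the mean. Compare it with your laboratory's usual seeding tolerance.

6. Plot the counts in dispensing order. A steady drift suggests settling in the tube, while isolated low values suggest bubbles or short volumes.

7. Compare the upper and lower slices, allowing for the dome's shape. Cells crowded at the base suggest that they sank before the gel set.

If the domes are intact, the cells are well spread and the counts meet your tolerance, sign off her plating.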